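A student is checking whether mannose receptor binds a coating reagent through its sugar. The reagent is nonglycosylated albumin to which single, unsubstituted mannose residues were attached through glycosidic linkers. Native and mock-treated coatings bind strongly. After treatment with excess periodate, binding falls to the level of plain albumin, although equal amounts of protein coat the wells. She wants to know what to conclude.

Most people would use the oxidized coating as the negative control, and here that is right. Sugar binding after oxidation is the sum of binding to surviving exposed sites and to newly exposed ones. On complex glycans, resistant inner residues may supply that second term and raise a lectin's signal. This reagent carries only single mannoses, so there are no inner residues. Each mannose also has vicinal diols, so excess periodate brings the first term close to zero. Subtract the oxidized signal from the mock-treated signal and report the difference as mannose-dependent binding.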